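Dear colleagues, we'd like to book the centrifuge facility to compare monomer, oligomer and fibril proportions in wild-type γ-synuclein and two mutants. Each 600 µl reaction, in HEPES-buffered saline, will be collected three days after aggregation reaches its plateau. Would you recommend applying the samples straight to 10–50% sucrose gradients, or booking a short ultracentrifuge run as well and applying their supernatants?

Thank you for the details. People often ask whether unfinished reactions will keep aggregating during the run, but yours will be well past that stage.

What decides the booking is that the first option identifies related species by distance travelled alone. When their distances overlap, the less familiar one vanishes into its neighbour's total. Protein purifiers see this with antibody fragments from bovine plasma, where a symmetrical size-exclusion peak can contain both the product and bovine light chains.

In your tubes, the apparently pure material would be the fibril layer, and the concealed ingredient would be dense oligomer. You would overstate fibrils, understate oligomers, and perhaps judge a mutant identical to wild type when its products differ. Not every variant makes dense oligomers, so each needs testing.

Please book both runs. These oligomers can end up in 50% sucrose just as fibrils do, but they don't pellet with fibrils in buffer alone at 100,000g for 30 minutes. Bring the reactions unsonicated, and keep back an aliquot of each for total protein. We'll do that spin and quantify fibrils from the difference between total and supernatant. We'll then immediately run the supernatants at 113,000g for four hours. Please also supply fresh monomer, so that we can locate its zone and assign all the protein beneath it to oligomers.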